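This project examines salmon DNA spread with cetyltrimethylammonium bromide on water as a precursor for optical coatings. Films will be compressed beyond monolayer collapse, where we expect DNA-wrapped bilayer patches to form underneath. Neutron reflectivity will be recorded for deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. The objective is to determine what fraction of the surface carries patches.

The analysis will allow for different patch coverage in each isotopic composition. Conventional co-refinement imposes one structure, yet in polyelectrolyte/surfactant films, substantial coverage in two contrasts can be undetectable in a third. Forcing agreement could distort the DNA layer bound to the monolayer. The size and direction of any effect are unknown for DNA, so we will test for it.

1. Before beamtime, we will simulate every contrast from zero to beyond the expected coverage. Deuterated surfactant on D2O will start with the bilayer and its underlying DNA both removed, retaining the monolayer and its bound DNA.

2. We will calculate each layer's scattering length density as Σφᵢρᵢ, weighting component values by volume fraction and correcting for proton exchange. A deuterated bilayer nearly matches D2O, so sensitivity in that contrast will depend largely on the accompanying DNA.

3. Chain, headgroup and bound-DNA parameters will be common to all curves, with equal molar amounts of chains and headgroups.

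4. In the principal comparison, the bilayer and underlying DNA will have common thicknesses but separate volume fractions for each contrast, with zero permitted. We will adopt this model only if it clearly improves on a fully shared fit. This comparison will precede any adjustment of bound DNA to accommodate one curve.

5. We will sum surfactant excess over layers as Γ = Σφd/(N_A V), using surfactant volume fraction φ, thickness d, Avogadro's number N_A and molecular volume V. It will be checked against air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. An excess above this surfactant's full monolayer value will support patches in that composition only.

6. A fitted zero will be reported as "no extended structures resolved". Repeat films and ellipsometry on each composition will help distinguish an isotope effect from film variability or misassigned DNA.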